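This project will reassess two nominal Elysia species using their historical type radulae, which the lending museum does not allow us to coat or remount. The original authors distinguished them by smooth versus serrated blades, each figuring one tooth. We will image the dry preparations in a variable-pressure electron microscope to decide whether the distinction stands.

We will scan every exposed, fully formed edge in both limbs, because one radula can combine both states, and old descending teeth may bear denticles that the active tooth lacks. Each tooth will be logged by position as denticulate, smooth after tilting, or unscorable, including where resolution is inadequate. Denticulate/scorable totals will be given per limb. A mixed type will be illustrated as such, and will mean that serration alone cannot uphold the two names. Since the prevalence of mixing is unknown, we will also examine fresh adults.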